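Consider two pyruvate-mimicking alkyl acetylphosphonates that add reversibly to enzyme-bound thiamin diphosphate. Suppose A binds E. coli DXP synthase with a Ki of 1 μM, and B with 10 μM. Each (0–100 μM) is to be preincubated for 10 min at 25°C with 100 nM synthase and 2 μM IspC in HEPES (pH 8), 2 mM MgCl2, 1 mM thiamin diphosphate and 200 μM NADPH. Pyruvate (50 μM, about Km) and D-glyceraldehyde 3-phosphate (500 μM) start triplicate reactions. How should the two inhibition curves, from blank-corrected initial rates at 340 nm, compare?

For competitive inhibition with pyruvate at its Km, the IC50 is about twice the Ki. Binding to 100 nM synthase adds only about 0.05 µM, so the question is whether anything else in the assay distorts that relationship.

Inhibition of IspC would slow NADPH consumption just as synthase inhibition does. However, these compounds owe their potency to addition to thiamin diphosphate, which IspC does not use, and they lack the metal-chelating hydroxamate that makes fosmidomycin potent. With IspC in twentyfold molar excess, they would also have to remove much of its activity before it limited the rate. That is unlikely here, and a run with DXP and 100 µM inhibitor would check it directly.

The 1 mM free cofactor might look like a sink, since it exceeds even the highest inhibitor concentration tenfold. But the enzyme is what promotes ylide formation and stabilises the adduct. At pH 8, only a minute fraction of free cofactor is reactive, so it should sequester very little inhibitor in ten minutes.

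Preincubation without pyruvate could matter if the adducts dissociate slowly, because the earliest rates would then reflect occupancy before competition. With pyruvate at Km, this would move a midpoint from twice Ki towards Ki, a shift of about twofold at most. It would show as progress curves that speed up, and it could not erase a tenfold difference.

You should see two similarly shaped curves on a logarithmic concentration axis, with Hill slopes near one and B displaced about tenfold to the right. Expect IC50 values of roughly 2 µM for A and 20 µM for B. At 10 µM, about 17% of activity should remain with A and 67% with B. At 100 µM, those figures fall to about 2% and 17%, so B will not quite reach its lower plateau.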